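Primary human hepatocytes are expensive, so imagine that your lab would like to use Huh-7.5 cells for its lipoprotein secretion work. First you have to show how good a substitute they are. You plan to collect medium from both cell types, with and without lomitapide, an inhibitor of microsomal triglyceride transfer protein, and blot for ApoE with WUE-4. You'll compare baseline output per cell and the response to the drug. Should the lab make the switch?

A quick verdict could mistake a difference in sugars for a difference in secretion. Sialic acid makes Huh-7.5 ApoE give a weaker WUE-4 signal, and boiling in SDS doesn't cure that. Now, Huh-7.5 cells secrete sialylated ApoE without any drug. In primary hepatocyte medium, you don't see those slow bands until you add lomitapide. So your lanes aren't equally sialylated, and putting them on one membrane needn't cancel the bias. You could underrate the cell line's baseline output.

What about the drug response? In Huh-7.5 cells, the rise in secretion shows up even on an ordinary blot. In primary cells, whether sialylation hides a rise isn't established. The signal loss is known for the cell line's ApoE3, so check the primary cells directly.

Take all four concentrated media and incubate replicate aliquots for an hour at 37°C, with neuraminidase or with buffer only. Blot them together, watch for the slow bands to collapse, and total each lane's ApoE. If the enzyme changes a drug-to-control ratio beyond replicate scatter, that comparison is affected. Then judge your substitute on the digested samples.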